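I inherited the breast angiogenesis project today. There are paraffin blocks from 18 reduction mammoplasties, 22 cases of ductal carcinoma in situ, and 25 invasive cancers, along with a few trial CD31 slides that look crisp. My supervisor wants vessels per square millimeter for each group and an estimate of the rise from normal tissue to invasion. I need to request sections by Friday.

My main worry is the baseline. Lobular capillaries often show CD36 without detectable CD31 or vWF, while cancer vessels mostly show CD31 alone, and in situ lesions have both kinds nearby. I could mistake a marker switch for vessel growth. Crisp large vessels don't rule that out.

I'll request CD36 and CD31 together in separate channels, plus vimentin to help exclude plasma cells and no-primary controls for thresholds. Since labs disagree about this pattern, I'll first check our CD36-only structures for single-file red cells, laminin sheaths, and connections to CD31-positive vessels.

If they pass, I'll count every vessel with either marker once, discarding adipocytes and merging pericytes with their vessels. I'll choose fields anatomically and divide counts by area separately for intralobular, interlobular, and lesion stroma, keeping each staining class's share.

Then I'll calculate m, the CD36-only fraction of vessels. The factor (1 − m in tumor) / (1 − m in normal) tells me how much CD31 alone would overstate the rise. I should also titrate CD31 on capillaries and see whether shifting thresholds changes my conclusion.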